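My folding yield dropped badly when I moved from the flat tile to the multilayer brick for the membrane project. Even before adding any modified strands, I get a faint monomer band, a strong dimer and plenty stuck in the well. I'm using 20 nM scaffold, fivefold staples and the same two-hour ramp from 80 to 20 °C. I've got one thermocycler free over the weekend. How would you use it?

I'd run a magnesium screen on a much slower ramp, since multilayer bricks usually need more time and salt than tiles.

- Set up 10, 12, 14, 16, 18, 20 and 24 mM MgCl2, with 20 nM scaffold and tenfold staples.
- Heat to 80 °C for five minutes, then cool from 65 to 40 °C at two hours per degree, with the lid heated.
- Duplicate the series without the helix-end staples, because a strong dimer suggests blunt-end stacking.

On Monday, run 1.5% agarose with 11 mM MgCl2, cooled, alongside scaffold and your old fold. Choose the sharpest, fastest monomer with the cleanest well. If omitting end staples removes the dimer, leave them out or add poly-T tails. If everything still aggregates, try 5 to 10 nM scaffold and check the staple pool.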